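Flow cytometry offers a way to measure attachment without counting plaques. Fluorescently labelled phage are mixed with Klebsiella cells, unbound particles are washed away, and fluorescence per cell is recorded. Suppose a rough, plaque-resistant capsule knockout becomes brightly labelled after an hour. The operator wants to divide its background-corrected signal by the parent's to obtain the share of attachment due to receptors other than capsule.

Compare different capsule mutants at 10 and 60 minutes, and examine cell-matched polysaccharide extracts on an alcian blue gel, before interpreting that ratio. Fluorescence counts phage wherever they attach, so:

Corrected signal = binding to residual polysaccharide + binding elsewhere.

Roughness does not make the first term zero. Even ΔwcaJ cells may keep large polymer and accumulate most phage, while similar mutants stay dark. Only a mutant without detectable polymer approximates the second term. Brightening confined to mutants with large polymer therefore points to the first. Support is mixed, so check whether capsule-specific depolymerase pretreatment lowers your signal.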